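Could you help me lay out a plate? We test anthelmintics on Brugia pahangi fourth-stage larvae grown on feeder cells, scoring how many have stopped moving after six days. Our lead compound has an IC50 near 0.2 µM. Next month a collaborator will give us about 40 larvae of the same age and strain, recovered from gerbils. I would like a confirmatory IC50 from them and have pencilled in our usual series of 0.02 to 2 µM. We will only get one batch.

Raise your top concentration to 60–200 µM if the compound dissolves that far. In heartworm, larvae reared in a host can need a hundred times more drug, or beyond, than cultured larvae of the same age. Cultured ones keep moving but develop poorly, which probably makes them easier to paralyse. If Brugia behaves similarly, your whole batch could still be wriggling at 2 µM.

The heartworm evidence is thin and the gap varies by drug, so use it to choose a wide range and measure your own shift.

1. Before the larvae arrive, incubate the highest concentrations in complete medium and look for precipitate. Drop any that come out of solution, and report the rest as nominal.
2. Aim for a ceiling of 300–1,000 times your cultured IC50. With 40 larvae, put five each in vehicle and 0.2, 2, 6, 20, 60, 100 and 200 µM. This keeps one familiar dose while spending most worms well above it.
3. Give the vehicle wells as much solvent as the top dose contains.
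4. Test cultured larvae at the same time in the same medium, adding your usual low doses for them. Compare body length and completion of the moult to see whether the groups differ developmentally.
5. On day six, fit each group separately to percentage immotile = bottom + (top − bottom) × C/(IC50 + C), where C is concentration and bottom and top are the plateaus.
6. Check that responses fall on both sides of 50%. If they never reach it, report the IC50 as above the highest usable dose. If there is no upper plateau, label it approximate.
7. Divide the gerbil-reared IC50 by the cultured IC50 to obtain the shift.

A high value would not by itself condemn your lead, since a drug can clear larvae from animals while paralysing them poorly in a dish.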